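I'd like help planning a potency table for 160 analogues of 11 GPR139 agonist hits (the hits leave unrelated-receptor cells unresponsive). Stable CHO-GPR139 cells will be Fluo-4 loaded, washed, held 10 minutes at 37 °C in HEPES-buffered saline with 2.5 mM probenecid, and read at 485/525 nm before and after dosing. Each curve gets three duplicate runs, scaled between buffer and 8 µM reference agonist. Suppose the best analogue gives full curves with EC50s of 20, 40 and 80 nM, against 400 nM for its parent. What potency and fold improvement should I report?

Errors in EC50 tend to be multiplicative, so the three runs should be averaged on a logarithmic scale. Values of 20, 40 and 80 nM correspond to pEC50 values of 7.70, 7.40 and 7.10. Their geometric mean is 40 nM, whereas the arithmetic mean of 47 nM gives too much weight to the weakest run.

If the table proved wrong despite good buffer and reference wells, the unseen step would most plausibly be an analogue producing signal without GPR139, through its own fluorescence, ionophore activity or an endogenous CHO receptor. To explain this result, a close relative of a hit that leaves unrelated-receptor cells silent would need to acquire that activity at tens of nanomolar and give a full, saturating curve. That is unlikely. Compound fluorescence generally keeps rising with concentration, and nonspecific membrane effects usually require micromolar levels. Running the leading analogues on the existing control cells would be an inexpensive confirmation.

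Receptor reserve and the transient nature of the calcium response can also shift EC50 away from binding affinity. Parent and analogue share the same cells and protocol, however, so their ratio remains a valid comparison of functional potency in this assay. It simply does not separate improved affinity from improved efficacy.

The table should report an EC50 of 40 nM for calcium mobilisation (geometric mean of three runs, range 20–80 nM), or pEC50 7.40 ± 0.30 SD, with the maximum response as a percentage of the reference agonist. The improvement over the 400 nM parent is about tenfold. Individual runs correspond to five- to twentyfold, although a formal confidence interval for that ratio would also need the parent's variability.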